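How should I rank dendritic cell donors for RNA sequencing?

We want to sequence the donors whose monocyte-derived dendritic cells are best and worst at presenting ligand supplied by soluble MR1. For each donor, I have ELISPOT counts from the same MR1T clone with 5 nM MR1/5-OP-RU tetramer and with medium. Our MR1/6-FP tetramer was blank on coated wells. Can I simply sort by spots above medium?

Hold off on ranking until you have titrated both tetramers on each donor's dendritic cells. At high concentrations, MR1/6-FP can trigger a clone through these cocultures even though coated wells are blank. Your counts may therefore include activation unrelated to the loaded 5-OP-RU. They are probably saturated too, so you could end up sequencing donors selected for the wrong trait.

Cover about 0.01 pM to 5 nM with matched doses. Compare every 6-FP point with that donor's dendritic cells plus clone in medium, and note where it first rises. The evidence for this rise comes from one clone, so measure its onset and size in your own cultures. Its cause is unresolved, which makes simply subtracting it unsafe.

For 5-OP-RU, fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with h as the slope. Rank by EC50, testing differences with an extra sum-of-squares F-test, and flag fits that depend on doses where the control is active. Before sequencing, confirm your extremes at a shared, unsaturated dose where every donor's control stays at background.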